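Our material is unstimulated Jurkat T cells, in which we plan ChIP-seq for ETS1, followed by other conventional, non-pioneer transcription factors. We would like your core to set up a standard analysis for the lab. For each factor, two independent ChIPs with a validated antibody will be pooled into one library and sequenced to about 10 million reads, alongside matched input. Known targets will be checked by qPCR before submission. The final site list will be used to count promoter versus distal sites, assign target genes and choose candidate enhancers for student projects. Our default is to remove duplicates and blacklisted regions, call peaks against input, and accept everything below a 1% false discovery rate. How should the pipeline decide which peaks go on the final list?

Let's see what that 1% buys us. It tells us that a pileup is unlikely under the background model, which is a good proxy for binding when signal is strong and input captures the biases. At 10 million reads, I'd expect weak sites and artefacts to overlap near the cutoff, and a student could spend months on one. Tightening the threshold would probably favour strong promoters and distort your distal count.

Could we use replicate agreement? Pooling removes that information, and qPCR shows that the ChIP worked without vouching for the other peaks. Separate libraries would help, but at five million reads each, demanding agreement would sacrifice weak sites too.

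The biology gives us other evidence, though. These are non-pioneer factors, so their real sites should lie overwhelmingly in accessible chromatin. And since the cells are always unstimulated Jurkat, one accessibility map serves every factor. A peak in closed chromatin is suspect and a poor enhancer candidate, while a modest distal peak in open chromatin can stay.

What would still get through? Highly active, open promoters can come down nonspecifically, even with a good antibody. Input never goes through the pull-down, so it can miss that, and blacklists cover only some such regions. That could inflate your promoter fraction. Requiring a motif would lose indirectly recruited sites, and ETS motifs are common in promoters anyway. A mock pull-down addresses it more directly, although imperfectly.

So I'd keep your default to generate candidates, then accept peaks that overlap open chromatin in an unstimulated Jurkat ATAC-seq or DNase-seq map and are also clearly enriched over a shared IgG mock ChIP. That becomes the final list, with promoter and distal counts reported as the sites detectable at this depth.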